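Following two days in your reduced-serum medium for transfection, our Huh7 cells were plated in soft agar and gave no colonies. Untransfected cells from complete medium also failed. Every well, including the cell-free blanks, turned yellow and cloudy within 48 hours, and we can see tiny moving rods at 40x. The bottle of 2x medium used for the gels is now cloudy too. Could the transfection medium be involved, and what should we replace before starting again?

The transfection medium is very unlikely to be involved. Moving rods and yellow, cloudy wells mean bacterial contamination, and neither your untransfected cells nor your blanks were exposed to that medium. The cloudy 2x medium is the likely source, either the bottle itself or something added to it. This run therefore says nothing about whether your Huh7 cells can form colonies.

Discard the plates and the 2x medium through your biological waste procedure, without trying to rescue them by filtering or adding antibiotics. Also replace the agar stock, the feeding medium, and any opened serum, supplements or water used to make the gels. Clean the hood, pipettes and incubator, and empty and disinfect the water pan and water bath. The bath deserves particular attention, since warming bottles for soft agar is an easy way to contaminate their necks.

Make fresh 2x medium, pass it through a 0.2 µm filter and store it in single-use aliquots. Autoclave fresh agar, and keep caps above the waterline and wipe bottles with 70% ethanol before opening them. Before committing cells, incubate a sample of each component and a cell-free gel at 37°C for three days without antibiotics. Include your reduced-serum medium if you want to clear it for reuse. A cloudy component identifies the source, whereas growth only in the gel points to the agar or handling.

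Your stock cells can stay if they never met the suspect reagents and remain clean for several days without antibiotics. Otherwise, thaw a new vial and repeat the transfection.

For the restart, try a 0.6% base and a 0.35% top layer in 10% final serum, with 5,000 to 10,000 cells per well of a six-well plate. Cool the agar mixture to about 38 to 40°C before adding cells, feed twice weekly and allow two to three weeks. Keep both controls, and if only the transfected cells then struggle, add a mock transfection and allow 24 hours of recovery in complete medium before embedding.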